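A sample that has not been stabilised goes on changing until it is measured. During lengthy extraction of plasma, for example, a fragile metabolite of a radiolabelled drug can vanish, probably by decaying into another that keeps the label. Recovery of radioactivity stays high, yet the profile partly describes the preparation. Any long interval before a measurement can substitute a later state for the original.

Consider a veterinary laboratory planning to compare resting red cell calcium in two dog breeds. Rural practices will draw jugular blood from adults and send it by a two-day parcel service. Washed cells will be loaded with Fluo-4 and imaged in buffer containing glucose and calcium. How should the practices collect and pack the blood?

These cells spend two days living on whatever the tube provides, so their condition at imaging may reflect the journey. Human red cells in room-temperature heparin or EDTA can become leaky to calcium, probably as fuel runs out and membranes deteriorate. If canine cells do likewise, calcium will read high, and a breed whose cells store poorly could seem abnormal in life.

Start with citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Preserving fuel and membranes appears to matter more than keeping plasma calcium normal or pumps active. In human cells, chelating anticoagulants barely alter the fresh signal, and either cold or CPDA can hold it for about 72 hours. Fill tubes to their nominal volume, chill promptly, and separate them from cold packs to prevent freezing. Because laboratories report mixed results and dogs may differ, first test both breeds fresh and at 24, 48 and 72 hours. Accept only delays whose drift is small beside the breed difference sought.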